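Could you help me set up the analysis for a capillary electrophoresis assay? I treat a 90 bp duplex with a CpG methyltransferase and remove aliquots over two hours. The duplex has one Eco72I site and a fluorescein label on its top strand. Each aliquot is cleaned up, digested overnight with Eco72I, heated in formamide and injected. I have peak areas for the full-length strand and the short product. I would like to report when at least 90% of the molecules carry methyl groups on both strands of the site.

Your full-length peak will overstate the finished product, so calibrate the digest before choosing a time point. The reaction can pass through hemimethylated intermediates, which carry a methyl group on only one strand. Eco72I cuts these partly, whichever strand is modified, so they contribute to both peaks.

1. Anneal four synthetic standards with your flanking bases and label: unmethylated, top-methylated, bottom-methylated and fully methylated.

2. Digest them with 1.8 units per pmol of duplex for 16 hours at 37 °C. Adjust the conditions if necessary until the unmethylated standard is completely cut and the fully methylated one stays almost intact.

3. Measure h, the fraction cut, for each hemimethylated standard. Divide the product peak area by the sum of the product and full-length areas. This is the measurement your conclusion depends on. Expect very roughly half, but use your own values, since that figure rests on limited gel evidence at one dose and time.

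4. Digest and inject your aliquots under matching conditions. Your denaturing run counts a nick in the labeled strand as a cut and cannot see the other strand. Add a native gel if you need to establish double-strand cleavage.

5. Interpret each cut fraction as approximately C = N + hH, where N is the unmethylated fraction and H is the hemimethylated fraction. The unfinished fraction lies between C and C/h. If the two standards differ, use the smaller h.

6. Report the first time point at which C/h is no more than 0.10. With h near 0.5, this requires about 95% of the signal in the full-length peak. A trace that is 90% full-length could represent only 80% finished molecules.

7. Check that MspJI cuts this aliquot and spares the unmethylated standard. That confirms methylation independently, although it cannot prove that both strands carry it.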